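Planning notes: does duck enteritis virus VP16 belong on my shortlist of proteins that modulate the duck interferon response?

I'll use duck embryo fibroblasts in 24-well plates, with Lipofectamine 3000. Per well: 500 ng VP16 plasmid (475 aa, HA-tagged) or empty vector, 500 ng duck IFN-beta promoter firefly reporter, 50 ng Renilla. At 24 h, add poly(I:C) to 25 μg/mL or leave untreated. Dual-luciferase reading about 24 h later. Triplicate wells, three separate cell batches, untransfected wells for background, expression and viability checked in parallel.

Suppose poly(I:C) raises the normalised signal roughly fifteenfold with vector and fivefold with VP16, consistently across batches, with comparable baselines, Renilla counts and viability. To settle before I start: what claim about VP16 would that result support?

That result would support the claim that ectopically expressed VP16 inhibits poly(I:C)-induced activation of the duck IFN-beta promoter in duck embryo fibroblasts, cutting induction to about a third of the vector level. VP16 would go on the shortlist as a candidate interferon antagonist.

The controls make this a straightforward reading. Comparable baselines mean that the drop from fifteenfold to fivefold reflects a lower stimulated signal. Comparable Renilla counts and viability argue against poorer transfection, general shutdown of expression or cell death. Empty vector matches the DNA load, both arms receive the same lipid and poly(I:C), and the effect repeats across three cell batches, which are the independent replicates for analysis.

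Could the HA tag be responsible? It would have to give VP16 an inhibitory activity that the native protein lacks. HA is nine residues on a 475-residue protein, about 2% of its length, and there is no evident route by which it would selectively block an induced promoter while sparing basal activity and Renilla. When a small tag does interfere, it usually weakens a function by obstructing folding, binding or localisation. That would matter more for a negative result, and here it would tend to understate the inhibition. The tag gives no reason to discount the finding or to build another construct before shortlisting.

The claim sits at the level of promoter activity with VP16 expressed alone. Where it acts in the pathway and how much it contributes during infection are questions for the follow-up of shortlisted proteins.

I'll run the experiment as designed, calculate fold induction within each batch, and compare VP16 with vector on the log scale, paired by batch. If the numbers come out as supposed, the entry will read: "DEV VP16 expression reduced poly(I:C)-induced duck IFN-beta promoter activity by approximately two-thirds."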